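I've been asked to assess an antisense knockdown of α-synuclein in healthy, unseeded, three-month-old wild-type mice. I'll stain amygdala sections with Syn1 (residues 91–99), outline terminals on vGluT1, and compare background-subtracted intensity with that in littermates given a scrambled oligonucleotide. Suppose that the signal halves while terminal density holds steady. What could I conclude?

I'd be inferring an amount from a single binding site, which gives me pause, because a covered site is as dark as an absent one. In fibril-seeded tissue, Syn1 may overstate loss for that reason. Its epitope lies beside the fibril core, so depletion there needs confirming with a C-terminal antibody.

But that requires aggregates, and these young, unseeded, wild-type animals have none. The knockdown reduces synthesis and gives the remaining protein no fibril to hide in.

So I could conclude that terminals contain substantially less α-synuclein. I'll go ahead with Syn1 alone, keep imaging settings constant, average within each mouse, and report the loss as 100 × (1 − knockdown mean / control mean).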